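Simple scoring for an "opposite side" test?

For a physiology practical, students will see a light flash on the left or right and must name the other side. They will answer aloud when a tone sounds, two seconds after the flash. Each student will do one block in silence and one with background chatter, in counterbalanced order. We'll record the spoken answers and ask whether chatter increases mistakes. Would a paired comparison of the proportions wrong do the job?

Best answer: Yes, it would.

There is a similar-looking experiment in which averages cause trouble. When people must move their eyes away from a flash under severe time pressure, movements beginning about 100 ms after it head mostly toward it. Earlier ones are guesses, and later ones are largely right. A condition can then look worse merely because it prompts earlier responses. That pattern varies among labs, which is why anyone running the speeded version should graph accuracy against the delay from flash to movement.

Your students give a spoken answer after a two-second wait. Even if their eyes flick toward the light, that glance isn't what you score. In both blocks, they have ample time to register the side before answering, so chatter cannot push their answers into that first fraction of a second.

Work out wrong answers divided by total answers for each student in each block. Subtract the silent value from the chatter value, and run your paired comparison on those differences.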